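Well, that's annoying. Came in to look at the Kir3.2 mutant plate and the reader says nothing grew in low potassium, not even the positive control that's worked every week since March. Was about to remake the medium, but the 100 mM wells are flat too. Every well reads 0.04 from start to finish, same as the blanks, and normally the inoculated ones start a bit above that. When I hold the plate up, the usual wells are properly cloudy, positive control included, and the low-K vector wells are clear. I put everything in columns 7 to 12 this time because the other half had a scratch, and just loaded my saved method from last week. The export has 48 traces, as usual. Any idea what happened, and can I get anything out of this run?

Your saved method almost certainly read columns 1 to 6, while your cells were in 7 to 12. That would give the usual 48 traces, all from empty wells, which read about 0.04, much like clear medium. The cloudy positive control and clear low-K vector wells say that the experiment worked, so don't remake the medium.

You can probably save an endpoint, though not the curves.

1. Check the well labels in the export. If they run from A1 to H6, that confirms it. If they show columns 7 to 12, the plate was probably loaded rotated by 180 degrees, which also puts the empty half under the beam.

2. Open the original run file in case the instrument recorded the whole plate and only exported half. That's unlikely, but it's the only way to recover the kinetics.

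3. Photograph the plate, resuspend the settled cells without making bubbles, and read all 96 wells at 600 nm now, noting the time since inoculation. Dilute samples from dense wells into the linear range. If cloudy wells still read 0.04, check the wavelength and try another reader.

4. Subtract the medium blanks, then compare each mutant with vector and the positive control in low potassium, using its own 100 mM wells to check general growth. This should give you a usable yes or no for rescue. It won't give rates or lag times, and slower mutants may have caught up, so don't treat equal final densities as equal activity.

5. If you need rates, repeat from fresh precultures with the same medium, using today's endpoint to choose which mutants matter most.

Before the next run, save the method to read all 96 wells and pick out the ones you want afterwards. Then glance at the first time point before leaving, since inoculated wells sitting just above the blanks will tell you that it's reading the right place.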